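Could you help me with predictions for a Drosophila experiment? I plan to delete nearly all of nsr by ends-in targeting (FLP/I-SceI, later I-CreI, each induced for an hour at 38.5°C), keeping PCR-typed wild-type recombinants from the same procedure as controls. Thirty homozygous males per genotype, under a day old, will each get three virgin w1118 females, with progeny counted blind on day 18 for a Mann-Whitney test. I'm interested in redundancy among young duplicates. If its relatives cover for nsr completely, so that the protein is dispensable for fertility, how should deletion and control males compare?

I'll start with whether anything besides the missing protein could separate the genotypes. An hour at 38.5°C can impair spermatogenesis, but sperm production takes roughly ten days, and making homozygous stocks puts at least two generations, or three weeks or more, between the last shock and the test. Your males are never heated, and the controls share their history.

Could targeting leave a second mutation or disturb a neighbour? A linked recessive lesion would become homozygous with the deletion. However, if progeny counts vary by roughly 30% between males, thirty per group would reliably detect a loss of about 20 to 25%, so a stray change would need a substantial effect on male fertility. Your wild-type recombinants share the donor, enzyme exposure and much of the background, and the I-CreI reduction removes the marker and duplication. They can't control for a neighbour's regulatory element inside the deletion, but nothing here suggests one. I'd pursue that if a defect appeared, without building it into the prediction.

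Next I wonder what saturates. Three females can lay roughly 100 to 150 eggs a day at their peak, while a vial supports a few hundred offspring, so food or egg supply may limit counts before sperm does. That could hide a mild defect, but wouldn't create a difference between equally fertile males. At 25°C, offspring begin emerging around day 10 and grandchildren around day 20, so day 18 captures just the first generation, provided the parents are removed or excluded.

If the relatives cover completely, I expect deletion and control males to sire similar numbers of progeny, with overlapping distributions, a ratio of medians near one and usually no significant Mann-Whitney difference. That would show dispensability under these conditions, while demonstrating that the relatives are responsible would take combined knockouts.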